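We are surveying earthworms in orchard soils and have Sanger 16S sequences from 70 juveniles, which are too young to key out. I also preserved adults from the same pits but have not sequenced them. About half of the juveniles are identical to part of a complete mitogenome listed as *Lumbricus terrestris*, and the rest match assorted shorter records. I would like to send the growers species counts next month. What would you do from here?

Establish that the mitogenome deserves its name before counting those juveniles. Identity with a mislabelled record is still 100%, and you will see no competing hit if the real species lacks a 16S entry.

1. List the plausible orchard species and synonyms, including lookalikes such as *L. herculeus*. Find several independently identified 16S sequences for each. Have your adults expertly identified and sequenced to help fill gaps.
2. Align just your amplified stretch from every record, including the mitogenome, with your juveniles. Build a maximum-likelihood tree with bootstrap support.
3. See whether that stretch sits among the other *L. terrestris*. If it matches your worms while the others are distant, shelve it pending verification and search again. Treat the shorter records likewise.
4. Confirm each cluster with COI and adult morphology, using nuclear markers if shared mitochondria are possible.

Earthworms contain deeply divergent lineages, so an outlier alone does not prove an error. Where evidence conflicts or a candidate remains unrepresented, give the growers provisional names and keep the specimens.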